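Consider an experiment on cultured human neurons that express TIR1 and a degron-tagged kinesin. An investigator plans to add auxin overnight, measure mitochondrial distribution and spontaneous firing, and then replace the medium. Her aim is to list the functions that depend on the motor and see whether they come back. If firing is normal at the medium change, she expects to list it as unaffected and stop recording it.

Washout measurements reflect both how fast a destroyed protein is replaced and how late each function responds. In C. elegans, kinesin-1 returns slowly, and one behaviour can fail after auxin removal while another recovers. In cultured neurons this is an unconfirmed risk, but normal firing at the medium change cannot exclude it. The investigator should use a short pulse and measure the kinesin, mitochondria and firing at removal and 24 and 48 hours later, alongside age-matched untreated cultures and pulsed TIR1-only cultures. She should describe firing as unaffected by the pulse only if it matches the controls throughout.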